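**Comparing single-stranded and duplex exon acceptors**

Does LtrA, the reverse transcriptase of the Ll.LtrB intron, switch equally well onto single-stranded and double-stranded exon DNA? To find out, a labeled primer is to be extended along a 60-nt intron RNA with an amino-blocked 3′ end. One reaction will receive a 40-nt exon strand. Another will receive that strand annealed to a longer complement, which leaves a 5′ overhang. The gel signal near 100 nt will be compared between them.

Each reaction needs its own control lacking the acceptor strand. For the single-stranded case, use enzyme and primed donor alone. For the duplex, omit the acceptor strand but keep its complement. Run all four reactions on one gel.

These controls matter because equally dark bands need not contain equal amounts of exon product. LtrA switches onto the ends and interiors of other donor molecules in spite of the block, producing cDNAs of 90–110 nt. It can also copy a complementary strand that has a 5′ overhang. Sequencing of clones reveals such side products, but their proportion remains unsettled.

When both controls show negligible signal near 100 nt, compare the intensities directly. When either shows appreciable signal, cut out the corresponding band from the complete reaction, then amplify, clone and sequence it. Map each segment to the primer, acceptor, complement or any part of the donor, crediting only acceptor-containing cDNAs. Without sequences, report the affected intensity as an upper bound and leave open whether the two acceptors work equally well.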